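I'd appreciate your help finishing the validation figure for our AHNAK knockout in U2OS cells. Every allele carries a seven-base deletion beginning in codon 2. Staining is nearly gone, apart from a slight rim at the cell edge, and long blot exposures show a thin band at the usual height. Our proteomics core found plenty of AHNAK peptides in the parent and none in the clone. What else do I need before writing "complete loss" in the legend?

You chiefly need an independent null, because that rim could be AHNAK. Early frameshifts can permit translation, probably from a later ATG, at levels discovery proteomics misses. Allow for up to roughly a tenth of normal, though evidence for that figure is thin.

Start with qRT-PCR, since a preserved message keeps translation plausible. Find the next in-frame ATG and see which epitopes its product retains, even if out-of-frame ATGs come first. Each skipped codon costs about 0.11 kDa, so a shortened AHNAK could run at the usual height. See whether a second antibody also marks the rim.

Put most of your effort into deleting the gene in fresh parental cells. Exclude rearrangements and confirm that the transcript is gone. Then stain parent (W), clone (M) and deletion (N) together. Show overexposed panels, but calculate (M − N)/(W − N) from unsaturated means to estimate what remains.

If clone and deletion match across replicates, you can call the rim background. For now, write "strongly reduced expression, with possible residual protein."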